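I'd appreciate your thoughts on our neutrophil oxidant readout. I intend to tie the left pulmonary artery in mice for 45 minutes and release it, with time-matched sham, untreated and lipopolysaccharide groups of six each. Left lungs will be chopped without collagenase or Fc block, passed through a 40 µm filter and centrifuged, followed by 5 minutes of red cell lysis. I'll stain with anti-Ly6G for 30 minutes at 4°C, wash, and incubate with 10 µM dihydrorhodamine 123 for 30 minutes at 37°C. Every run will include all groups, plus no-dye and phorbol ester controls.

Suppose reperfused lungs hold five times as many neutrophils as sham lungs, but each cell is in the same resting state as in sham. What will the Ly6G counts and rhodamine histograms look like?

I start from the fact that cytometry measures rhodamine cell by cell, so adding more identical neutrophils should add events without making each brighter.

I wonder whether crowding could break that rule, either by depleting dye or by letting peroxide pass between cells. At 10 µM, there is roughly 10 nmol of probe per millilitre, ample for resting cells at ordinary densities. Their peroxide output is low, and other lung cells scavenge it, so I doubt either effect would shift the peak much.

I also consider the handling. Chopping, lysis and warming antibody-coated cells can raise baseline oxidation, but cells starting in the same state should respond similarly. Skipping collagenase lowers recovery and could distort the ratio if more neutrophils are lodged in tissue after reperfusion, though it is unlikely to hide a fivefold difference.

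I therefore expect roughly five times as many Ly6G-positive cells per reperfused lung, measured with counting beads or a known volume, while their percentage may rise less. The Ly6G-gated rhodamine histograms should be taller on a count axis but overlap sham when normalised, with similar medians. Both should sit above the no-dye control and well below phorbol ester, indicating more neutrophils with unchanged oxidant production per cell.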